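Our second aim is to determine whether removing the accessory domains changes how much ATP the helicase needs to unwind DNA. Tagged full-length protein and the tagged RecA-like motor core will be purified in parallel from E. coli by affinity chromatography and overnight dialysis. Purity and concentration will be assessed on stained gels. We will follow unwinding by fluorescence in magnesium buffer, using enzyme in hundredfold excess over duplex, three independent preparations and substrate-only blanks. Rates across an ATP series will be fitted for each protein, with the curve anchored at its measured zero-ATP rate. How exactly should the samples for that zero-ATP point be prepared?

The usual zero is the complete reaction with ATP left out. What does that assume? It assumes the protein brings no ATP of its own. With a trace of enzyme, that hardly matters. Here there are a hundred enzymes per duplex. If only a few percent carry ATP, there are already several ATP molecules per substrate.

Could ATP survive this purification? I think so. E. coli contains millimolar ATP, and dialysis removes tightly bound ligand poorly. Stained gels would not reveal it. Removing domains could also change how much is retained. Once magnesium and DNA are present, that ATP might support some unwinding and shift the two anchors unequally.

Would the controls catch this? Substrate blanks cover bleaching and spontaneous melting, but contain no protein. Three preparations would probably repeat the same carryover. What about nucleases, or melting caused by binding alone? Both are possible, but neither should respond to ATP removal. Genuine melting by binding belongs in the baseline anyway.

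I cannot say that carryover is likely to be large. But it could mimic the very difference you seek, so I would actively deplete ATP for the zero point.

Incubate each protein without DNA in magnesium reaction buffer with 1 mM glucose and about 10 units per mL of hexokinase. Allow 30 minutes at assay temperature as a starting condition, so bound ATP can exchange out. Desalt into fresh buffer, remeasure the protein and reserve part for the ATP series only if hexokinase has been removed, for example by using it on beads. For the zero, add duplex with hexokinase and glucose present, keeping magnesium unchanged.

Alongside, run a mock-treated sample with no added ATP. A faster rate there points to carryover. If both show the same substantial signal, check on a denaturing gel that the DNA is intact. Anchor each curve at its depleted, blank-subtracted rate.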